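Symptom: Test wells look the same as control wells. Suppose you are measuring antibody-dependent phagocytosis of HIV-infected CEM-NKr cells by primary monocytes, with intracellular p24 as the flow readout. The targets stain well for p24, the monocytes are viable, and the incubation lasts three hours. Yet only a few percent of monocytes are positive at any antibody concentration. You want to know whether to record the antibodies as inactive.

Suspect the targets first. Infected CEM-NKr cells can leave this assay at background with antibodies that drive clear uptake of infected primary CD4+ T cells. Strong p24 staining confirms infection, but says nothing about whether monocytes will take the cells up. The line doesn't fail in everyone's hands, so confirm the diagnosis locally.

Set up both kinds of infected target with monocytes from a single preparation. Give each a known active antibody, a matched irrelevant antibody and no antibody. Use 30,000 targets and 90,000 labeled monocytes for three hours at 37°C. Draw the gate from the no-antibody wells, then calculate percent p24-positive with active antibody minus percent p24-positive with irrelevant antibody.

- If only one target gives a clear difference, adopt it.
- If both do, either is suitable, and your original negatives are more credible.
- If neither does, check antibody binding and monocyte Fc receptors, including CD89 for IgA.

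When there is no way to run both, repeat the experiment on primary CD4+ T cells before classifying any antibody.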